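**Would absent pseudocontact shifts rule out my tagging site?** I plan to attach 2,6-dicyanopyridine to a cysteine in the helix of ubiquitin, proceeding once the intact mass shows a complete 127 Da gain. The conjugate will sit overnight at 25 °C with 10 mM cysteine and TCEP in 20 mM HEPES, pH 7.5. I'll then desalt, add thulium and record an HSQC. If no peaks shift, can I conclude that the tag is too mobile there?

**Best answer.** Most people would first ask whether the cysteine is too buried to label, but your mass check takes care of that.

I'm more interested in the step after the check, where you rely on conditions that suit related reactions. Rates transfer poorly between reactants that differ in charge. A charged molecule may approach its partner much less readily, and the ionic strength of the buffer can then decide whether anything happens.

Cysteine carries a carboxylate, and it condenses with protein-bound dicyanopyridine far more slowly than other cyanopyridine ligations suggest. At 10 mM without salt, expect both nitriles to be intact in the morning. Thulium would have no finished site to occupy, so the unchanged spectrum would say nothing about mobility, and you might abandon a good position.

Converting both nitriles promptly takes salt and concentrated aminothiol together. Salt may work by screening repulsion, although that is untested and the benefit may vary among proteins. Adding it to your 10 mM reaction would probably give just one condensation. Instead, incubate 50 µM conjugate for 30 minutes at 25 °C with 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. Then take a second mass. A gain of 231 Da over untagged protein means a half-built site, and 335 Da means a complete one. Exchange into HEPES and add thulium only when you see the latter.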